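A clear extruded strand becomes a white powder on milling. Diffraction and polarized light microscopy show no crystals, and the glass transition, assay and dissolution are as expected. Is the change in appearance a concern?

No, this is normal. Milling creates many small surfaces that scatter light, so a clear strand turns white just as glass does when crushed. Your diffraction, microscopy and glass transition results all support an intact amorphous dispersion, and the assay and dissolution show that it performs as intended.

Record the appearance as a white powder and carry on. Store it tightly sealed with desiccant, well below its glass transition, because powder takes up moisture faster than strand.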